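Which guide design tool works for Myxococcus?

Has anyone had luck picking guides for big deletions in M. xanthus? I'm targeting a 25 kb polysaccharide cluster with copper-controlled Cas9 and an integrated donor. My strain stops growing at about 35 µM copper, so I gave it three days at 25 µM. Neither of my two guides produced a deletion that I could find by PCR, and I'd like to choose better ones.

Blank results like yours can come from letting the growth curve set the copper dose, which probably leaves weaker guides with insufficient Cas9. The cells only have to survive induction, and can resume dividing later.

Before redesigning, wash a copper-free culture and give it 175–200 µM copper for four hours, about one generation. Skip any antibiotic whose marker the deletion removes. Plate in soft agar without copper, wait five to seven days, and screen around 300 colonies, since rescued guides may edit only about 1% of them. Evidence is sparse, so run your 25 µM condition alongside.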